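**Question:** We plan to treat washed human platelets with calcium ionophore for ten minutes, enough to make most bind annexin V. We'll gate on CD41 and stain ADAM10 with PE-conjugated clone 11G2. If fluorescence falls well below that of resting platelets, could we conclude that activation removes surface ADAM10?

**Best answer:** You would be judging amount from one binding site while changing its surroundings. A covered site gives the same reading as a missing protein. In pull-downs of the protein α2δ1, one antibody misses material that another finds, possibly because sugars obstruct its site.

Annexin V binding means that your activated platelets expose phosphatidylserine, so any concealment by that lipid would exaggerate removal.

11G2 nearly stops staining apoptotic T cells even as ADAM10-dependent shedding rises, probably because phosphatidylserine pulls its epitope against the membrane. Alone, it can't compare live with apoptotic cells, and I'd suspect your comparison too. Surface-biotinylate equal numbers of intact resting and activated platelets on ice, capture with streptavidin, and blot for mature ADAM10 under denaturing conditions. A matching fall would support removal. Until then, report only reduced epitope accessibility.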